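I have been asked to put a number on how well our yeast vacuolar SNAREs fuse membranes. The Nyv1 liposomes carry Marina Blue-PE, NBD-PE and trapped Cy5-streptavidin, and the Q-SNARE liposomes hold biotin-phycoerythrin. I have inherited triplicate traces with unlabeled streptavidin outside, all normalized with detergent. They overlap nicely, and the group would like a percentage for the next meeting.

The amplitude in this assay can depend strongly on which population carries which probes. These triplicates all share one arrangement, so their agreement cannot settle that, and external streptavidin only guards against leakage.

I need the mirror reaction, with both lipid dyes and Cy5-streptavidin in the Q-SNARE liposomes and biotin-phycoerythrin in the Nyv1 liposomes. I will make all four batches together, using 1.5 mol% of each dye and 4 µM of each content probe for loading. Corresponding batches must match in lipid concentration, protein incorporation, size and probe spectra, or I could mistake a poor batch for asymmetry. Then I will run both pairs side by side, repeating with independent preparations.

Lipid signals can be asymmetric with vacuolar SNAREs. The content evidence comes only from neuronal SNAREs and one probe pair, so I must check that here myself.

I will show both orientations. If they differ beyond preparation variability, neither value nor their average is our extent of fusion. If they agree, I still need content mixing and calibration before giving a percentage.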